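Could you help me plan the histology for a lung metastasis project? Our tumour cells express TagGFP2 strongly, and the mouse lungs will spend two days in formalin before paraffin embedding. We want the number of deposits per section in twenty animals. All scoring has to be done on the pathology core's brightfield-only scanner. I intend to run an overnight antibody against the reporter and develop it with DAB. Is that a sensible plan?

Yes, it is. Strongly expressed fluorescent proteins can remain visible in paraffin-embedded mouse lung, which sometimes makes staining an unnecessary overnight job. Results differ between labs, so anyone taking that shortcut should check it against immunostaining. Your scanner, however, only records brightfield images and cannot detect fluorescence, however much survives. You need a coloured deposit.

Dewax, rehydrate, retrieve as your antibody requires, quench endogenous peroxidase and block. Apply a primary that recognises TagGFP2, followed by a peroxidase-linked secondary and DAB. Include a reporter-negative lung, and score the scans as planned.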